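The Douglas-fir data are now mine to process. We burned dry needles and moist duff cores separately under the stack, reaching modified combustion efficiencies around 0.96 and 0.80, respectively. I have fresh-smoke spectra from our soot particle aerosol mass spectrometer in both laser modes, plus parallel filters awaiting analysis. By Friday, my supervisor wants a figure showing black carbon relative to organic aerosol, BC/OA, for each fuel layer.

A rushed figure could make the duff look ten times sootier than it is. Most of its cluster signal may lie above C₄⁺, probably from organics carbonizing in our laser. Even including C₅⁺ would admit the largest false contribution, and subtracting laser-off data would not rescue me.

For both layers, then, I need BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE). That takes nitrate-equivalent signals, our collection efficiency (CE), and a relative ionization efficiency (RIE) built on those same peaks. I'll tie C₁⁺ to C₃⁺ through the calibrant ratio and take OA from identical laser-on windows.

The heavier peaks remain useful as a warning. After fitting to C₂₅⁺ and separating C₂H₄O₂⁺ from C₅⁺, I'll see whether their share approaches 90% as combustion efficiency drops.

This approach is only lightly validated, so I want both layers checked against thermal-optical elemental carbon divided by 1.8 times vapor-corrected organic carbon. The needles should pass with either sum, but the duff should pass only with four ions.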